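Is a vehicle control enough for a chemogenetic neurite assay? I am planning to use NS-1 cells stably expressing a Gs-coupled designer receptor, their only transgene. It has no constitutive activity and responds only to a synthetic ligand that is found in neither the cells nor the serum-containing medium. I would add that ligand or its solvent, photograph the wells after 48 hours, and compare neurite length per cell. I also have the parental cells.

Neurite length in a treated well reflects the growth the cells would have shown anyway, together with whatever the treatment induces. A vehicle well gives you an unstimulated reference as long as nothing in it is switching the receptor on.

That condition fails in NS-1 cells stably expressing human D1. They make dopamine, which activates D1 and produces neurites without added agonist. Agonists for that line are tested in 10 µM reserpine to deplete the dopamine.

Your receptor, however, answers only to a compound that is missing from the culture until you pipette it in, and it is silent without that compound. The cells' dopamine cannot activate it. Your vehicle wells are a sound baseline, and depleting dopamine would add a drug exposure for no benefit.

Here is how I would run it:

1. Seed receptor-expressing and parental cells at the same density on coated plates in ordinary medium. Keep them sparse enough for individual neurites to be traced.
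2. Let them attach overnight, then give each line ligand or vehicle in replicate wells, with the same final solvent concentration. The parental pair checks whether the ligand does anything without its receptor.
3. Include a few wells with nerve growth factor to confirm that the cells can extend neurites.
4. At 48 hours, photograph fields chosen by a fixed rule and apply identical tracing settings to all of them.
5. Divide total neurite length by cell number in each well, then subtract the vehicle mean from the ligand mean for each line.
6. Repeat with independent platings, and use those as your replicates when estimating uncertainty.

An increase confined to the receptor-expressing line supports outgrowth driven by your receptor. Go ahead in your normal medium, with vehicle as the baseline.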